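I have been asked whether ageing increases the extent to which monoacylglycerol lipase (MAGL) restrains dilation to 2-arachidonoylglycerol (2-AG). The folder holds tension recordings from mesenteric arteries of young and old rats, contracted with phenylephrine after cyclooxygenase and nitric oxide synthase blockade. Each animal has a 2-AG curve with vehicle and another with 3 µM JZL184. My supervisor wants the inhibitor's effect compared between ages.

Each point on these curves records lost tension, whatever caused the loss. Above about 300 nM, JZL184 can itself relax this preparation, and these vessels received ten times that. An apparent age difference in MAGL could therefore be a difference in direct drug sensitivity. Extra phenylephrine would only have hidden it.

I need new curves with 300 nM JZL184 and, separately, 30 nM methylarachidonoyl fluorophosphonate (MAFP), each applied for 40 minutes. Covalent inhibition builds over time, so these amounts can suffice. The threshold is poorly documented, so at both ages I will first follow inhibitor alone against vehicle for a full curve's duration, reducing the concentration if tone falls.

Then I will add 2-AG from 1 nM to 10 µM, express tension lost as a percentage of phenylephrine-induced tension, and calculate each rat's inhibitor-minus-vehicle difference in curve area. Those differences are what I will compare between ages. Before attributing them to MAGL, I want both inhibitors to agree and anandamide responses to be unenhanced.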